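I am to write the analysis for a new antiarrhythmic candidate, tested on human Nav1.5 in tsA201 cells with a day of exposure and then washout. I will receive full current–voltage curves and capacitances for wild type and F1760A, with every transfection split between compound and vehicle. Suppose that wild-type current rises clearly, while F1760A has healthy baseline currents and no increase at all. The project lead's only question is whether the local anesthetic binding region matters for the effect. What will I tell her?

I should think about when one mutant is too few. The trouble comes when F1760A still responds and someone dismisses the whole region. That happens with mexiletine in HEK-derived cells, where slow enhancement survives F1760A but is lost in Y1767A.

Here, though, F1760A is the construct that loses the response. F1760 lies in the region, and I am only being asked whether the region matters. One residue that matters is enough, and no result from Y1767A could undo it. I can use the ordinary two-construct analysis.

First, I will take each cell's peak from its full current–voltage curve and divide by capacitance. Using the whole curve keeps an activation shift from hiding a small rise in the mutant.

Second, I will compare treated cells with vehicle cells from the same transfection, and confirm the wild-type increase. That increase is what gives a flat mutant its meaning.

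Third, I will fit construct, treatment and their interaction, with cells nested within transfections. The quantity I need is the compound-minus-vehicle difference in wild type, minus the same difference in F1760A. I will report it with its confidence interval, because a significant result in one construct and a nonsignificant one in the other would not establish a difference.

Fourth, I will look over the mutant's gating and ask for a check of its surface expression, to see whether either suggests why the response is lost. The compound might bind at F1760, or the substitution might alter the channel so that current cannot rise with compound bound. Even normal results would not prove binding, but the residue matters under either explanation.

Provided the interaction confirms the loss, I will tell her that the region matters, because this compound's enhancement depends on F1760 under our conditions. I will make no claim about where it binds, and I will not request another mutant for this question.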